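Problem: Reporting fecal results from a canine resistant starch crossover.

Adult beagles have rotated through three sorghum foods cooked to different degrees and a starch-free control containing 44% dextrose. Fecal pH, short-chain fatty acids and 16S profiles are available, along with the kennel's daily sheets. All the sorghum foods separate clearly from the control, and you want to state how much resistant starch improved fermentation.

Action: Tabulate stool scores by diet first (1 is liquid, 5 is hard; aim for 3.5–4). This much dextrose can cause diarrhea, probably osmotic, which raises pH, lowers fatty acids and shifts bacteria, making any starch look beneficial. Results vary between laboratories, so let your kennel sheets decide.

If the control caused diarrhea, report that as the likely source of the separation, and estimate starch effects among tolerated foods only. At low levels, even a fourfold range of assayed resistant starch may barely change total fatty acids or microbiota.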